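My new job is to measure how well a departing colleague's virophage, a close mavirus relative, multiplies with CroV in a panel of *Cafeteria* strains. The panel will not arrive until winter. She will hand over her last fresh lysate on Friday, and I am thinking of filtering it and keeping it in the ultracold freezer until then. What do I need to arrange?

Infectivity readings from frozen, thawed mavirus-like particles are zero, so every strain would look resistant. Perhaps ice deforms the capsid, or perhaps the particles clump. I need to store this virophage in a genome. I will filter out CroV, allow a week of integration in a host without CroV-inducible virophages, and freeze qPCR-positive clones. Adding CroV to revived cells releases virophage, which will probably need one amplification. I will start on Friday and maintain a live stock until a thawed clone gives infectious particles.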